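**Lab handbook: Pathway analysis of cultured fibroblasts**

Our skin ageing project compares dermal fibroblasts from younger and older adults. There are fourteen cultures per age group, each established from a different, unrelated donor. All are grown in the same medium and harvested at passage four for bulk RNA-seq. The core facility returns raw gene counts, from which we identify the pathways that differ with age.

These counts arise from read sampling on top of biological differences between cultures. When cultures come from one stock, those differences can be tiny. Signal-to-noise scores then climb with abundance, and label shuffling in gene-set enrichment analysis (GSEA) flags sets because of a few highly expressed genes. Our replicates are unrelated people, whose variation limits that climb, so we use the standard procedure.

1. Estimate dispersions from raw counts in edgeR during routine quality control. Expect most to exceed 0.1, well above the troublesome range of about 0.01 or less.
2. Apply median-of-ratios normalization so that sequencing depth does not masquerade as an age effect.
3. Score each gene as the difference in group means divided by the sum of the standard deviations. File boxplots of these scores for 1,000-gene abundance bins to document that spread levels off above a few tens of reads.
4. Run GSEA with phenotype permutation. Fourteen donors per group provide ample label arrangements, and shuffling whole samples preserves gene correlations. Gene-set permutation would ignore those correlations and overstate significance.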